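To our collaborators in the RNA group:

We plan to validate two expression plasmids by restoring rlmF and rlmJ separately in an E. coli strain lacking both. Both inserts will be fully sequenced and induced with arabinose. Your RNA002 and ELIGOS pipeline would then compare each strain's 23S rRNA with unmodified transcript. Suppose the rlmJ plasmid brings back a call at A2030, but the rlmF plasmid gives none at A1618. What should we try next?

Reply:

A cloning mutation would be most people's first guess, but sequencing the inserts excludes it. Look instead at how success at one target is serving as the positive control for another. That works only if the readout responds to both, and belonging to the same chemical class doesn't ensure it. Where the readout is blind, complete rescue and complete failure look alike.

Both enzymes make m6A, so the A2030 call would seem to prove that we could see RlmF's product. In fact, A1618 is normally missed by this pipeline even in wild type, whereas A2030 is normally found. We don't know why. You could spend weeks raising the arabinose or swapping promoters, and finally discard a working plasmid.

Before changing the construct, send us the wild-type parent for identical processing. Laboratories have had mixed results, so we should verify the pattern ourselves. If wild type shows A1618 and your well-covered strain doesn't, poor rescue becomes a real candidate. If wild type lacks it too, the nanopore result is undetermined and you need a different assay.

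In that event, test A1618 by SELECT or oligonucleotide mass spectrometry in wild type, the double knockout with empty vector, and the rlmF-complemented strain. A working plasmid should move the signal from the knockout's level towards the wild type's. Keep the nanopore readout for rlmJ, provided that wild type shows A2030.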